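When a mutant is called mild, under what conditions did it earn the name?

Cells short of SEC23A, a protein that helps export cargo, seem barely affected when they have little to ship. Heavily loaded cells show a clear delay, probably because the related SEC23B can no longer keep up.

A mould deprived of the regulator LaeA keeps producing several compounds on a rich medium, possibly by an alternative route. Move it to leaner agar and it loses them, although its genotype is exactly the same.

Both losses look slight in one setting and substantial in another.

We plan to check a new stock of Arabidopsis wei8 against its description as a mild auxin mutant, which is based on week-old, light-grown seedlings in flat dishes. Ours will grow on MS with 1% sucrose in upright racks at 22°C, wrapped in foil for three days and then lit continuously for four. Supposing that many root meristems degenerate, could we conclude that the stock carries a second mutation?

This compares severity across different environments, and an expectation formed in the gentler one tends to be too low. The flat dishes resemble the lightly loaded cells or well-fed mould, while our racks are the revealing condition. We could end up rejecting a good stock.

Three dark days and four light days on vertical plates can give wei8 alone the disturbed gravitropism and meristem degeneration usually associated with wei8 tar2. The reason is unknown, and how often it happens needs measuring locally. Degeneration would therefore not establish a second mutation.

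1. Sow the new stock beside verified wei8 and wild type.
2. Grow one set under the planned regime and another flat in light for seven days.
3. Score root direction, length and propidium iodide-stained meristems.
4. Pursue a second mutation only if the two wei8 stocks differ under matched conditions.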